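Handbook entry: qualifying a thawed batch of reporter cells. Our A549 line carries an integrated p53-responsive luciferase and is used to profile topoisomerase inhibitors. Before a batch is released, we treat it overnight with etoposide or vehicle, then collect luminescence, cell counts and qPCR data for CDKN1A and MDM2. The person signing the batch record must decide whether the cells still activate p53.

1. Check the drug. Nucleosome-destabilizing intercalators can raise both readouts without p53, so they require matched knockout cells. Etoposide damages DNA while leaving nucleosomes intact, so the ordinary reading applies.
2. Divide luminescence by cell count, because treatment slows growth, and compare with vehicle.
3. If the reporter and both transcripts rise, record p53 activation and release the batch, since the endogenous genes corroborate the luciferase.

Findings on intercalators differ between labs, so check p53 dependence yourself if you later profile one.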